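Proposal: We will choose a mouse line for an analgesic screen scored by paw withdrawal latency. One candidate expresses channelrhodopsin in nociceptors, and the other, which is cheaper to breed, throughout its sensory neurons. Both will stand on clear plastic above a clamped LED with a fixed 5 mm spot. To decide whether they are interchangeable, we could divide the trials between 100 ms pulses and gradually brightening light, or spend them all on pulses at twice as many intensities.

Review: Unsteady delivery is the usual objection to such assays, but the clamp and fixed spot answer it. My concern is that the second design varies how strong the stimulus is and never how it arrives. When every trial begins with a jolt, systems that handle a gradual input differently can give much the same answer, perhaps because the jolt sets everything off at once.

Here, pulses give both lines similar clusters of fast and slow withdrawals, mainly in different proportions. Under slowly rising light, nociceptor-targeted mice withdraw consistently, while a single pan-sensory mouse may be prompt on one trial and very late on the next. Touch fibres may be inhibiting nociceptive signals, although that is untested and the evidence comes from few animals. More intensities could leave you calling the lines interchangeable when they are not.

Take the first design, because the light's time course is a variable in its own right. Program a linear 15 s ramp that ends at withdrawal, and pilot its peak so that the faster line responds in roughly 1–2 s. Give every mouse at least seven identical ramps, counterbalanced with pulses and at least two minutes apart. Then compare the lines on both each mouse's median ramp latency and its coefficient of variation (SD/mean).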